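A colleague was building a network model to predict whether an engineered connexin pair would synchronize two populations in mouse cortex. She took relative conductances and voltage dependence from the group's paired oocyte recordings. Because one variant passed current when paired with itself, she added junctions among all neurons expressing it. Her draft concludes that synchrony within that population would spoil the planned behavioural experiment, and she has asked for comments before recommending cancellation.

Measure that variant's self-coupling in mammalian cells before cancelling anything. The forecast depends on junctions inferred from oocytes, and an engineered connexin can form those in oocytes without detectably doing so in mammalian cells or animals. Refining the simulation cannot establish whether they exist.

Use dual patch clamp in a line lacking Cx43 and Cx45, so that native channels do not conceal a small current. Begin with roughly ten pairs each for the two self-pairings, the intended pairing and untransfected cells. Estimate the conductance above background and its confidence interval. Keep the oocyte data for describing gating and rectification.

If the partners couple and both self-pairings sit at background, rerun the model with within-population coupling ranging from zero to the upper confidence limit, allowing for different expression in neurons. Go ahead if that range is harmless, and include animals with the same variant on both sides. If self-coupling remains, recommend redesign. Either outcome is possible, since the mismatch between hosts is documented for only one variant.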